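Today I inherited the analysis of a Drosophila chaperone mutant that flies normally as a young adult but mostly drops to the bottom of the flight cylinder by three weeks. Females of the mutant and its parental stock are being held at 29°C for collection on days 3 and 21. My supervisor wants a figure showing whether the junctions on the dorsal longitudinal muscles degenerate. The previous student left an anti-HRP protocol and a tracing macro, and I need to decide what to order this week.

Neuronal membrane stains with HRP even after its synapses have deteriorated. In a mutant like this, the macro may well return steady or rising lengths while the junctions decline, so I need to order antibodies against Synapsin and dPak.

I'll stain for all three at both ages and take thirty 1 µm slices from the same anterior region of fiber D. The crucial part is to choose boutons in HRP before looking at either marker, or the empty ones will vanish from my denominator. The main panel will show 100 × positive boutons / all boutons for each marker, with thresholds locked to the day 3 parental flies.

Length, raw bouton number and density (1,000 × boutons / µm) can go in supporting panels, next to flight. I'll test genotype by age, with no assumed direction for length, since the parental arbors might grow too.

Extra marker loss in the mutant would support defective maintenance without proving functional failure. Growth is only a tendency drawn from limited evidence, so a few pilot thoraces come first.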